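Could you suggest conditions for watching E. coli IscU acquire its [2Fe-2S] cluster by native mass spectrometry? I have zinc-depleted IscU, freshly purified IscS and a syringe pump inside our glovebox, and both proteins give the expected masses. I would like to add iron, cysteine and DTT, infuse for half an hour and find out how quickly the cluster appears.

The usual approach is to spray from ammonium acetate, but that buffer inhibits IscS-driven assembly, however clean the spectra look. Exchange both proteins into deoxygenated 200 mM ammonium formate, pH 8.0, instead.

Formate also slows assembly somewhat, so measure that before infusing. Run matched anaerobic reactions in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0, following absorbance at 456 nm. Divide the initial formate slope by the Tris slope to estimate the activity retained. Then check your MS time course against the optical one, and report its rate as specific to formate.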